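Dear student,

A score that responds to an irrelevant trait flatters whatever has most of it. Infrared indices can make a wheat leaf's underside look wetter than its top, although the leaf has only one water content. Tissue structure probably affects the same wavelengths and gets counted as water.

Likewise, coarse recording grids can make intricate brain waves seem faster than simple ones. Averaging probably cancels delays that run in different directions, so complexity gets counted as speed, even with identical equipment for every recording.

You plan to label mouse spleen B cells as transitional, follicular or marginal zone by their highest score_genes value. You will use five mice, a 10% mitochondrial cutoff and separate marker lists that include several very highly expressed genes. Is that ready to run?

Your lists may also differ in something you aren't trying to measure, and that can reorder them. Abundance is your leaf structure or wave complexity. Binned controls match highly expressed markers badly, offsetting each list differently, so even non-overlapping lists can funnel related states into the favored label. Your marginal zone cells might vanish.

In mouse spleen this is a suspicion, but start with Adjusted Neighborhood Scoring. Pool the mice, rank genes by mean expression, and drop markers in the top 50. Score each remaining marker against the window of 100 non-signature genes closest to its mean. Then plot scores in independently identified subsets, where no signature should win everywhere.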